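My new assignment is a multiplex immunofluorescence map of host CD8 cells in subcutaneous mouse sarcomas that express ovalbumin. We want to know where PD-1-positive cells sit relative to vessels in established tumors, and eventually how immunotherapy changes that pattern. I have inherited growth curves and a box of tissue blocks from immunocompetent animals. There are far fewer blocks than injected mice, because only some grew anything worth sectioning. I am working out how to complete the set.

A quick map from these blocks would present the tumors that escaped early rejection as typical of all grafts. Raising the cell number might leave me with the same filter, since the initial CD8 attack would remain.

Instead, I will pair 2.5–5 million subcutaneous cells with one intraperitoneal injection of 200 µg depleting anti-CD8 on day 0, which can allow take throughout a cohort. I need not expect empty sections. Host CD8 cells come back by roughly three weeks, populate the tumor densely and display exhaustion markers, presumably because antigen is still being made.

I will bleed within days and then weekly, staining with an unblocked clone, and collect tissue after recovery. This is unproven in our sarcoma, so an isotype-controlled pilot of take, growth and infiltration comes first.

The immunotherapy phase needs identically treated undepleted mice, plus CD103 staining of multimer-positive cells from a fresh piece of each tumor. Briefly silencing the implantation response can forfeit cures from radiation plus anti-CTLA4. Whether that applies when treatment begins three weeks after depletion remains untested.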